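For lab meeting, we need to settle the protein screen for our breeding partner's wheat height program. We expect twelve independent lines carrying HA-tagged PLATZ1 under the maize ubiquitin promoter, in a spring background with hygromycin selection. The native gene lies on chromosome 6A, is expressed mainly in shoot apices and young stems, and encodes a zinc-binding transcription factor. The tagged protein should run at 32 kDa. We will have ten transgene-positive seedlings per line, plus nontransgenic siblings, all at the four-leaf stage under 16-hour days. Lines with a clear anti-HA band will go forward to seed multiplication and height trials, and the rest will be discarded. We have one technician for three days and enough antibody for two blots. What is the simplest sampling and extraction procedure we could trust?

Can I just boil a leaf punch in sample buffer? The maize ubiquitin promoter is active in wheat leaves, so the native gene's preference for apices and stems doesn't restrict where the transgene is transcribed. But a promoter doesn't guarantee protein accumulation. Expanded leaf has few nuclei relative to its Rubisco-dominated protein, and PLATZ1 might be less stable outside its usual tissue. I see a risk of blank lanes from lines that make useful protein in the stem.

Would my controls reveal that? No. Nontransgenic siblings expose cross-reacting bands, and an unrelated HA-tagged protein shows that transfer and detection work. Both could behave perfectly while we discard good lines.

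Can I afford better tissue? At four leaves, the apex and unelongated stem lie at the shoot base, surrounded by young tissue rich in nuclei. Sampling sacrifices the shoot, but taking three plants leaves 10 − 3 = 7 per line for seed. Pooling also cushions against one silenced plant.

Do I need purified nuclei or added zinc? Hot SDS releases DNA-bound proteins and rapidly limits proteolysis, and HA detection doesn't require folding. Nuclear preparations would add labor and variable losses to a first pass.

Will it fit? Twelve pools, a sibling pool, an HA-positive control and a ladder need 12 + 1 + 1 + 1 = 15 lanes, so one blot can be finished by day two.

What would I do, then? I would pool the basal centimeter of three shoots per line, including the apex but removing roots and outer sheaths. I would grind it in liquid nitrogen, add about 3 µl of 2× reducing Laemmli buffer per milligram, heat at 95 °C for five minutes and spin. I would load comparable amounts, stain with Ponceau and score a 32 kDa band absent from identically sampled siblings.

How sure am I? I am fairly confident that strong expressers will show, but less sure about weak ones. My one precaution is to reserve the second blot for retesting negative lines, using extract concentrated by TCA/acetone precipitation, before any are discarded.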